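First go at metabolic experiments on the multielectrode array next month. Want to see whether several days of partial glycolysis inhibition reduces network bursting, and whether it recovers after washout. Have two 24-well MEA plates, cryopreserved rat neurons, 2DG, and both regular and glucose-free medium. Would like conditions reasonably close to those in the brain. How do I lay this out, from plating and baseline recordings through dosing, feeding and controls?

1. Plate about 50,000 neurons per array on PEI and laminin in regular medium, half-changing every three days.
2. From day 10, transition to 2.5 mM glucose by blending your media, keeping supplements constant.
3. Once bursting stabilises, around day 21, record three daily 15-minute baselines, always equilibrating for 10 minutes.
4. Assign six wells per plate to vehicle, 0.25, 0.5 or 1 mM 2DG, balancing baseline activity. Treat for four days, using plate one to refine doses for plate two. Check survival in spare cultures first, since glucose to 2DG ratios tolerated in richer medium can kill at low glucose. If cells die, raise glucose, including in controls.
5. At low glucose, half-change daily with matching 2DG, recording beforehand. Measure glucose and top up, because depletion strengthens inhibition.
6. Wash out with three 75% changes, including controls, and record for another week.
7. Compare bursting with baseline and vehicle, checking active electrodes and LDH release to distinguish suppression from death.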